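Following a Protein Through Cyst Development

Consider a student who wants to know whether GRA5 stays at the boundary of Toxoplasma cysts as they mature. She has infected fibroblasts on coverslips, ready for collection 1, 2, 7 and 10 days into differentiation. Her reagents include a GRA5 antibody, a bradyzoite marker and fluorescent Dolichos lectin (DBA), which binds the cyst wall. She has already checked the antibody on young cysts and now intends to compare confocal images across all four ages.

Using one staining buffer throughout seems fair, but cysts change in detergent sensitivity as they age. Continuous exposure to just 0.01% saponin can remove peripheral GRA5 from roughly half of the oldest cysts while sparing most young ones. The protein then appears to have migrated inward. A short exposure preserves it, but leaves the wall unstained by DBA on days 1 to 3. Each age therefore requires three coverslips.

1. Fix all three for 10 minutes in 4% paraformaldehyde, then quench in 0.1 M glycine.
2. Expose the first to 0.01% saponin for 10 minutes and wash. Keep every subsequent blocking, antibody, lectin and wash solution free of detergent. Judge membrane localization here.
3. Block the second with 0.01% saponin for 30 minutes at room temperature, and retain saponin during staining. This exposes the day-2 wall.
4. Handle the third like the second, substituting 0.2% Triton X-100. It exposes the day-1 wall and provides an extraction control, weakening GRA5 even in young cysts.
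5. Select cysts under transmitted light and verify them with the bradyzoite marker.
6. For each age and treatment, calculate the number with peripheral GRA5 divided by the number imaged.
7. Where DBA is visible, outline the widest plane and measure concentric layers one pixel thick. Subtract background and normalize each channel to its maximum. A peak at or just outside the DBA peak suggests the wall or membrane, which confocal microscopy cannot cleanly distinguish.

A rim that is present after brief exposure and absent after continuous exposure points to extraction. Interior puncta may be displaced or newly accessible protein, so a dark interior on the first coverslip does not establish absence. None of these treatments reliably reveals granules inside bradyzoites.

This guidance rests on limited experience with one strain. Proteins also differ, with GRA7 tolerating continuous saponin, so try each target at the earliest and latest ages first.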